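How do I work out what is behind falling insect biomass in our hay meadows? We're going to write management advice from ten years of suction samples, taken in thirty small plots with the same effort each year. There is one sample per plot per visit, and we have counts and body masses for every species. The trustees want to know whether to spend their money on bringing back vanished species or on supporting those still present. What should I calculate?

Partition the change into lost, gained and persisting species, but first find out how much apparent loss sampling alone creates.

Pool each plot's visits within a year. From its N individuals, put a random k into half A and the rest into B, drawing k from a Poisson distribution with mean N/2 and redrawing if either half is empty. Loss is minus the biomass of species found only in A, gain is the biomass of those only in B, and the remaining change belongs to shared species. This is your zero-year point. Compare different years using those same halves, in biomass per half-sample, and regress each component's signed square root on years elapsed, with random effects for plot and both years.

Don't subtract a null made by shuffling individuals between years with their totals fixed. If all species fall equally, it reproduces the entire decline and you discard that as noise. Halves contain no between-year change.

Tell the trustees which component grows more negative as the years pass, measured from its zero-year value.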